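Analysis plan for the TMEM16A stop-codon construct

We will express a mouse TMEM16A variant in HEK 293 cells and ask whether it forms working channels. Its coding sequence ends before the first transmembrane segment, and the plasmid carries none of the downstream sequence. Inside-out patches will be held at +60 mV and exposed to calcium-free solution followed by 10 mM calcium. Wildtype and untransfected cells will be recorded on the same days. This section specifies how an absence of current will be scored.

An absence of calcium-evoked current will be scored as an absence of working channels.

That rule would be unsafe for a full-length protein with a substitution in its calcium site. Under these recording conditions, D734R gives nothing in 10 mM calcium yet opens well in millimolar cadmium, so a silent mutant of that kind needs a test with 10 mM chelator-free CdCl₂ before it is classified. Our construct, however, ends before any membrane-spanning segment. It has no pore, and changing the activating ion cannot supply one.

For each patch, we will subtract the mean current in calcium-free solution from the mean current in calcium. We will compare these differences with those from untransfected cells, counting each patch as one observation. A recording day will be included only if its wildtype patches respond, which confirms that the solutions and perfusion work.

If the variant gives only background current, we will report that it forms no functional channel. Calcium will be the sole activator in this study.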